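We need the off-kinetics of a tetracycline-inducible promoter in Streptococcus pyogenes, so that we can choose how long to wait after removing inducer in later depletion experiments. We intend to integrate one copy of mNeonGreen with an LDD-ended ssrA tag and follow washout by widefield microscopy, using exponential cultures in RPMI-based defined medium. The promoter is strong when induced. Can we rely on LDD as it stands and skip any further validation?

LDD is the right tag to start with, but you do need a check before timing anything with it.

You can count on two things, at least in the strain where they are established. LDD leaves growing cells visible at roughly 300 ms, where the customary ASV ending leaves single-copy mNeonGreen almost invisible. LDD cultures also lose about half their fluorescence within three hours of a translation block, whereas untagged cultures lose about a sixth. It remains open whether individual cells fade at that pace and stay visible when a promoter actually turns off. Your waiting time would rest on exactly that.

1. Build LDD, untagged and promoterless strains at the same integration site. All three must be sensitive to spectinomycin, so choose your selection marker accordingly. The untagged strain is your stable control, a job LDD cannot do.
2. Grow them with inducer in your medium to OD620 0.2.
3. Split each culture, adding 100 µg/mL spectinomycin to one half and water to the other.
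4. Image straight away, then image fresh samples three hours later with identical settings.
5. Subtract the mean promoterless brightness from each cell's value, and compare the later values with the starting ones. The check passes if blocked LDD cells roughly halve and remain above background while blocked untagged cells change little.
6. If dimness is the only fault, increase exposure or expression and repeat. For any other failure, measure mRNA instead.
7. After a pass, confirm with one real inducer washout. Include the untagged reporter, because growing cells dilute their fluorescence as they divide.

Even then, expect to resolve only changes that take hours. A promoter that closes in minutes will still give a slow fade, so the fluorescence half-time is not its switching time.

Build the three strains now, and set your waiting time from mRNA if you need it to within less than hours.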